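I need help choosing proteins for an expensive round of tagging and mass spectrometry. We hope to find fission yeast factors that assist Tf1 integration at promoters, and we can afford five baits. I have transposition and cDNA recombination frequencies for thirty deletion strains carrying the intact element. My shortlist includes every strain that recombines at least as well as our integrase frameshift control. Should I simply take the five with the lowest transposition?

Rebuild the shortlist first, or you may spend your budget on factors that act before integration. Integrase protein increases recombination independently of catalysis, and your frameshift removes it. Your threshold is consequently about a third too low for strains that retain the protein.

1. Obtain several active-site mutants, and confirm normal protein levels and loss of integration.
2. Assay them with wild type, the frameshift and your deletions, using one reporter and counting recombinants per viable cell in liquid cultures.
3. Normalize to wild type. Call the catalytic mutants' mean B, probably near two-thirds, and each deletion's value R.
4. Keep strains whose R/B is near or above 1, allowing for allele and replicate variation. Strains that merely match the frameshift should drop out.
5. Remove any with Gag or integrase down twofold or more, and check mature cDNA by DNA blot, which cannot establish nuclear delivery.

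Now choose the five survivors with the lowest transposition. They are reasonable late-step baits, although a direct role in integration remains to be shown.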